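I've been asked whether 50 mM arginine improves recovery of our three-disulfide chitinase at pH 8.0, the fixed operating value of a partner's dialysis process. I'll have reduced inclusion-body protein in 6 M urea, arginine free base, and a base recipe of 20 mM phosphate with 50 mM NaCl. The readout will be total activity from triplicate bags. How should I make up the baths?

My additive will move a condition that has a stated target, so I must decide whether to move it back. Doing so can hide a benefit that depends on the shift. The free base takes this buffer to about pH 10–10.5, which may itself discourage aggregation. If I were seeking the best yield, I'd leave a portion untitrated and compare.

But losing that benefit misleads me only if my question includes it. I'm being asked what arginine does at pH 8.0. The enzyme might well fold better at 10, and the answer for this process would be exactly the same.

I'll make the baths the ordinary way, with 8.71 g/L free base in one and none in the control. Once everything has dissolved, I'll adjust both to pH 8.0 at the dialysis temperature and compare the activity recovered.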